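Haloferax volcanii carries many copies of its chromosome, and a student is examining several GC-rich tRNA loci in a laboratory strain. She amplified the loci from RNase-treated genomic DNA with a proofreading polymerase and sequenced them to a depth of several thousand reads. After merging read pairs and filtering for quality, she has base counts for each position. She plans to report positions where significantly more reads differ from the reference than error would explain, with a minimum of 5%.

Let f be the fraction of templates carrying a different base, and let e be the chance of misreading a reference template. With k non-reference reads out of n, the expected rate k/n is approximately f + (1 − f)e. One threshold serves all four bases whenever e stays well below it for each.

That condition fails when tRNA is copied by BoMoC reverse transcriptase in OTTR-seq. There, background at G and C often tops 5%, so those bases require a 10% threshold while A and U keep 5%.

These templates, however, are DNA, and no reverse transcription occurred. Proofreading amplification followed by quality-filtered sequencing normally leaves e well under 1% for every base. Sampling error, the square root of e(1 − e)/n, is also tiny at this depth. Background therefore falls far short of 5%.

The student should proceed with her uniform threshold. She can run a one-sided binomial test against the error rate, correct for multiple testing, and report significant positions reaching 5% after routine strand and alignment checks.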